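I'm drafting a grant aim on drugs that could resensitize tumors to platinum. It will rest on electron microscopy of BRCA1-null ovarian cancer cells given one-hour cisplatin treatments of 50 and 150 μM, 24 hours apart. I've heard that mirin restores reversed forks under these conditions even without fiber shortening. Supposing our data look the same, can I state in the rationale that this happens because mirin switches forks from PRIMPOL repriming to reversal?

You can propose that as a hypothesis, but you can't state it as the cause. What you can say outright is that mirin restores reversed forks in these pre-dosed cells, that tracts are intact without it, and that it lowers the proportion of forks with detectable gaps by more than half.

The shortage of reversed forks most likely reflects reduced formation. That fits with BRCA1-proficient osteosarcoma cells, where pre-dosing lowers reversal, and extra PRIMPOL lowers reversal while increasing gaps. Your switch would account for mirin's effects, but you could get the same pictures if mirin shielded reversed forks from trimming too slight for fibers to resolve, while independently holding gaps below visible size.

I would build the aim this way.

1. Check degradation on the exact microscopy schedule, with and without mirin. You could use 50 μM mirin for 4 hours, with the challenge in the fourth. For fibers, give 20 μM IdU for 20 minutes, then 200 μM CldU with 150 μM cisplatin for 1 hour. Measure IdU length on at least 150–200 two-color fibers per condition. Shortening that mirin prevents would mean ordinary degradation.
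2. Count single-stranded gaps on daughter arms in the same micrographs you use for reversal, omitting single-stranded DNA at the junction.
3. With intact tracts, try the mirin comparison in identically treated BRCA-proficient cells, alongside a control without the pre-dose. If reversal is low and mirin lifts it, your hypothesis gains support. Tell reviewers in advance that high, unaltered reversal would not refute it, because a pre-dose induces little or no PRIMPOL in such cells.

For the rationale, write: "Fork reversal in pre-dosed cells is mirin-sensitive despite intact nascent tracts. We will test whether mirin redirects forks from repriming." Make any drug work that depends on the switch conditional on that test.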